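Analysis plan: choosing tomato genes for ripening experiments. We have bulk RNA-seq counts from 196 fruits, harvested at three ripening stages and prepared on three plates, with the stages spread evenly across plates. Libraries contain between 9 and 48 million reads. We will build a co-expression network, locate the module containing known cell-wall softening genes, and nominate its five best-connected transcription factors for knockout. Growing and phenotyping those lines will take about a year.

Before building the network, we will test every normalized gene for dependence on library size. Many genes' counts are not proportional to library size, so one scaling factor per sample can leave or introduce trends. Genes sharing a trend can become false hubs, while opposing trends hide real connections. A clean PCA plot does not exclude this.

We will calculate each gene's Spearman correlation with L, the log total of filtered raw counts. Without dependence, about 95% should lie within ±2/√196, or ±0.14. If both tails look ordinary, we will keep scaled values.

Otherwise, we will apply RUV-III to log raw counts. Within each stage and plate with at least 12 fruits, separate averages of the three largest and three smallest libraries will serve as pseudo-replicates, with housekeeping genes as initial negative controls. We will remove the fewest factors that eliminate the dependence while preserving stages and known co-expression.

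Hubs will be ranked only afterwards, and their key connections confirmed by qPCR. Correction could erase any ripening biology that tracks library size.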